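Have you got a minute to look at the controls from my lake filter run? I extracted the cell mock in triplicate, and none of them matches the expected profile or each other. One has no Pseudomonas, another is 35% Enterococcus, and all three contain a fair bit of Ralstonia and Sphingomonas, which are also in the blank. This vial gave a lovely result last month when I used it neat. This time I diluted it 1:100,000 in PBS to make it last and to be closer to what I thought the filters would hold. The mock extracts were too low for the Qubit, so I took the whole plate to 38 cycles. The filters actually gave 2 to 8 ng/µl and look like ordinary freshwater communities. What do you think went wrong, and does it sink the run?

You most likely diluted the mock too far, and I doubt it sinks the run. At 1:100,000, after extraction losses, each PCR may have received only a handful of genomes. Chance then decides which species amplify, hence the missing Pseudomonas and the jump in Enterococcus. Ralstonia and Sphingomonas are classic reagent contaminants that show up when there's little competing template. The PBS could also have contributed, though their presence in the blank points to shared reagents.

Your filters, at 2 to 8 ng/µl, have orders of magnitude more DNA, so they should be largely unaffected. Their main concern is the 38 cycles, which adds chimeras and can skew proportions. You also lack a useful positive control for this run.

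The quickest check is 16S qPCR on the mocks, blank and a few filters. I'd expect the mocks to sit near the blank, with the filters ten or more cycles earlier. Also look for the blank's exact ASVs in the filters. If they're scarce, say below 1%, contamination is minor. If they rise as DNA concentration falls, use decontam's frequency method to flag them. Don't remove whole genera, since Sphingomonas also lives in lakes.

For broad community patterns, I'd keep the data and report the control failure. If you need fine abundance differences or comparison with other runs, reamplify the existing extracts at 25 to 30 cycles with equal input, around 5 ng. Include last month's mock extract if you have it. Trying six filters first would show whether the whole plate is worth repeating, and there's no reason to re-extract them.

Next time, use the mock neat or at about 1:10, aiming for a yield like the filters', and extract a PBS blank too. To make the vial last, freeze single-use aliquots undiluted and dilute on the day.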